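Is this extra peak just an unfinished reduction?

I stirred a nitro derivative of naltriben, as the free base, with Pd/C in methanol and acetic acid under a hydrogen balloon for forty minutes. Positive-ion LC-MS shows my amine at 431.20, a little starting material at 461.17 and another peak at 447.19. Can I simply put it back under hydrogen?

The standard reading is that +16 means hydroxylamine and the reaction needs longer. Considering only reduction products has one blind spot: in HCl buffer, limited evidence suggests that phenolic morphinans can also form a chlorinated amine (+34 Da). Your free base, methanol and acetic acid supply no chlorine, so the standard reading holds.

Yes, resume the hydrogenation. Sample periodically and stop when 461.17 and 447.19 disappear, watching for over-reduction at 433.21. Then purge with nitrogen and filter through Celite, keeping the catalyst wet.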